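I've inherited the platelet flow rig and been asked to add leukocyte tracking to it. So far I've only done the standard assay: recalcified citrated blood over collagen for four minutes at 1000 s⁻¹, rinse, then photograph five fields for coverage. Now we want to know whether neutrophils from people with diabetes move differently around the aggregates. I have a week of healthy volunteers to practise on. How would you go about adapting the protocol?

I'd keep your collagen coating, but lower the shear and film with whole blood still flowing, leaving the rinse until the end. Rinsing or stopping flow slows healthy neutrophils and removes their upstream bias, probably because attractants fade once thrombi stop growing. That could hide a difference in diabetes.

Few neutrophils attach at 1000 s⁻¹, so run at about 100 s⁻¹ throughout, allowing ten minutes for aggregates to form. A 2 × 0.1 mm channel needs 0.6 mL for thirty minutes, plus dead volume.

Recalcified blood may clot over this longer run, so collect into hirudin, or add PPACK at about 40 µM before recalcifying. If thrombin and fibrin matter, build the aggregates as usual, then follow with hirudinated blood. To separate neutrophil effects from platelet effects, add labelled isolated neutrophils at 1 to 2 million per mL to another donor's blood.

Label the blood directly with a low dose of fluorescent anti-CD66b and a contrasting platelet marker, avoiding blocking antibodies. Film at 37 °C with a 20× objective every 10 seconds for 20 minutes, then rinse and take your five coverage fields. Track in TrackMate and report adherent numbers, speed, straightness, direction relative to flow and time touching aggregates, treating each donor as one replicate.

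Spend two days confirming that healthy cells tend to crawl upstream and checking labelled against unlabelled cells, then fix the protocol and repeat donors to estimate variability. Start every run at the same interval after venepuncture, within two hours. In the study itself, interleave patients with matched controls and record glucose, HbA1c, blood counts and antiplatelet drugs.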